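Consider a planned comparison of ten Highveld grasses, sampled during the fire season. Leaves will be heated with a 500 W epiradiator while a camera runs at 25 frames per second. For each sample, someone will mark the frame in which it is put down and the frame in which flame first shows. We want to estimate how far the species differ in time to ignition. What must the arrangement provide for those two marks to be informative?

If placement is frame a and first flame is frame b, the measured delay is t = (b − a)/25 seconds. This equals the true delay plus an error from handling and from the 0.04-second frame spacing. A species difference is readable only when the true delays stand well clear of that error.

On the bare disc, grass leaves ignite instantly. Then b is practically equal to a for every species, and subtracting one species' mean from another's leaves only error. More replicates cannot supply the missing interval, so the arrangement has to create one.

Holding the leaves on 2-mm wire mesh 1 cm above the disc does so. With the empty mesh at 370–400 °C and a vertical airflow of 0.1 m/s, delays are roughly one to four seconds and vary among species. That is 25 to 100 frames, so a one-frame error is just 1–4%.

Frame b must also exist, which calls for 0.2 g of 2-cm segments, as smaller loads may not ignite. Because water lengthens t, fresh and dried samples belong in separate comparisons. We therefore measure all ten species on the mesh.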